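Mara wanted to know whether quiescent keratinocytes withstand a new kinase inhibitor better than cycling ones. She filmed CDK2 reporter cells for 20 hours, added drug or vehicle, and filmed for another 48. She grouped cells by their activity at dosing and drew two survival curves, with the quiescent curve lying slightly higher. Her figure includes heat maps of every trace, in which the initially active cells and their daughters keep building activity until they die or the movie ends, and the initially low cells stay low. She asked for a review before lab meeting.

Review: Mara's grouping is appropriate, and she should go ahead with it.

Labels assigned at dosing become misleading when treatment sends a substantial share of cycling cells into quiescence. Those cells can survive better and lift the curve of the group they started in, hiding a protective effect. That situation calls for analyzing them as a third class.

Her heat maps show that this did not happen. The active cells stayed active, through their descendants, for as long as they were followed. In the expression S(initially cycling) = f × S(converting) + (1 − f) × S(persistent), the converting fraction f is essentially zero. Her cycling curve already describes cells that kept cycling, and a third class would be empty. The small gap can be read at face value.

She should finish the analysis in the ordinary way.

First, she should keep each cell present at dosing as one lineage, using an activity cutoff calibrated on untreated traces.

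Second, she should score death as nuclear condensation without division, end each lineage when its last member dies, and censor those that are alive at the final frame or leave the field.

Third, she should show the two Kaplan–Meier curves beside their vehicle controls and report the survival difference at 48 hours with its uncertainty across independent experiments. That interval will tell her whether the slight advantage is distinguishable from none.

Fourth, she should repeat the calculation with each cell's weight halved at division. Dividing lineages have more chances to leave a survivor, regardless of how the groups were defined.

Her legend should mention that cells held their starting state, with the heat maps as support. The conclusion concerns the association between quiescence and two-day survival at this dose. Claims about causation or regrowth would take further experiments, but nothing here requires reclassifying the cells.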